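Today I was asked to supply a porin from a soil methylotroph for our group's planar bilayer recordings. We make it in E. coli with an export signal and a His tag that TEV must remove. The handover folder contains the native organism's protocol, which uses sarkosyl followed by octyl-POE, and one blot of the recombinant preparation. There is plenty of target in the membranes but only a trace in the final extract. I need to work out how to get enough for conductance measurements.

Ordinarily I would try more detergents on the leftover pellet and blame folding if they failed. The flaw is that all those attempts would start from sarkosyl-treated material. That exposure can itself strand a porin expressed in E. coli, however well the recipe performs in the original organism.

My first job is therefore to make fresh total membranes and leave half unwashed. I will rotate portions of each half overnight at 4 °C with 5% Elugent or 1% SB3-14, spin for an hour at 100,000 × g, and blot matched amounts of every fraction, including the sarkosyl supernatant. Support for this effect is slim, so I want to see it with my own protein.

If omitting the wash improves recovery, I will extract directly and let nickel chromatography and gel filtration remove the inner membrane proteins. Solubility alone cannot choose my detergent, since TEV may be inactive in SB3-14, so I will try a digest in both. Before recording, I will assess the purified porin's oligomeric state and compare boiled with unheated samples.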